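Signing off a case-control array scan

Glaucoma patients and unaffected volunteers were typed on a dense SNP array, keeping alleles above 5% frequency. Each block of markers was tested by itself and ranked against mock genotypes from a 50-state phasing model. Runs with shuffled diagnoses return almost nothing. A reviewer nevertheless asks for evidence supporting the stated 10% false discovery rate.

Shuffling removes the causal signal that can leak into null blocks, so it cannot settle this. With marginal p-values, 50-state hidden Markov model knockoffs can exceed their target even for common SNPs. Check generator and test as a pair. Simulate hundreds of disease outcomes from chosen causal markers, rerun everything, and average the proportion of reported blocks containing none, treating empty reports as zero. Preferably switch to sequential regression knockoffs and check them likewise. If you keep the original results, give the reviewer the simulated rate.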